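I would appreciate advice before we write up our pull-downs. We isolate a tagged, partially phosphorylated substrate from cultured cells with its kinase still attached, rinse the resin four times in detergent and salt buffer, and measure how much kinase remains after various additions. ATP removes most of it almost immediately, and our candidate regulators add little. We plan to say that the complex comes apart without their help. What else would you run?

Repeat the assay after reloading the kinase with ADP. Your rinses may have removed the ADP left by catalysis. If regulators normally help it leave, an emptied kinase will accept ATP without them.

Put the resin in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂. Incubate one portion with 10 µM ADP and another without, choosing a loading time beyond which ATP-only release falls no further. Do not rinse again. Challenge both with buffer, 100 µM ATP, regulators, or the combination. Because the nucleotides compete, optimize their ratio and keep it identical across loaded reactions.

Follow release for 15 minutes at 16 °C, expressing retained kinase relative to resin-bound substrate and the starting value. The telling outcome is that loading suppresses release by ATP and regulators restore it.

Support for this comes from a single complex, with occupancy inferred indirectly, so measure ADP dissociation before claiming a mechanism. Should loading have no effect, consider lost partners, membranes or phosphatases.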